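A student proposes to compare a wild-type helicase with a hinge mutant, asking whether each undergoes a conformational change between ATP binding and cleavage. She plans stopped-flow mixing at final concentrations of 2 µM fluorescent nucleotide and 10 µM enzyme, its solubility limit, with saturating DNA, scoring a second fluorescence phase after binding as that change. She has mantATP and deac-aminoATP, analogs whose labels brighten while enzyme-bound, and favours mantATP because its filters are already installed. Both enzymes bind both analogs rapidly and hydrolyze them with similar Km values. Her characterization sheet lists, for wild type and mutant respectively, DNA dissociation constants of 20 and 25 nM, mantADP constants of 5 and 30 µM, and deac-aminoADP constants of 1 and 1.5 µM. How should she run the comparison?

The labels report being bound, so fluorescence will follow nucleotide leaving the enzyme as well as any rearrangement around it. With enzyme in excess, the reaction is a single turnover ending in labelled ADP, and the trace depends on how much of that product stays bound.

Solving the binding quadratic for 10 µM enzyme and 2 µM nucleotide gives about 64% of mantADP bound to wild type and 24% bound to the mutant. Product release could therefore produce a second phase in both, with a much larger amplitude in the mutant. That phase would be a fall, but a conformational change can also dim a label, and a fall could cancel a genuine rise. A difference in product affinity could thus be scored as a difference in hinge motion. Adding enough enzyme to retain the product is ruled out by solubility.

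For deac-aminoADP, the same calculation gives about 89% and 85% bound. Little signal should be lost through release, and the loss should be nearly equal for the two proteins. That advantage easily justifies changing filters.

Other sources of a spurious difference look weaker. Unequal DNA occupancy is excluded by saturation and the similar dissociation constants. Either bulky label might disturb the active site, but rapid binding and similar Km values give no reason to favour mant on that ground. A fivefold enzyme excess is close enough to pseudo-first-order conditions that binding alone should not create a substantial second phase.

One ambiguity survives the change of analog. A label that stays bound can still change brightness at cleavage or phosphate release, so fluorescence alone cannot place a phase before the chemistry.

The comparison should be run with deac-aminoATP at the planned concentrations, with cleavage of that analog timed by quenched flow for each enzyme under matching conditions. Confidence in the choice of analog is high, although a rearrangement could be optically silent. A second phase counts as the proposed conformational change only if it develops ahead of cleavage.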